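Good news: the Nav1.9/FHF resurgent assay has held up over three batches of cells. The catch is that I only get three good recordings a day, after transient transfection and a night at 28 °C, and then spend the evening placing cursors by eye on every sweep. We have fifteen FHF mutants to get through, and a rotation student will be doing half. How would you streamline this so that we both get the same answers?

Replace the cursors with one shared script first, since that frees your evenings and removes the biggest difference between you.

- Have it subtract the pre-pulse baseline, blank the capacitance transient, find a lightly smoothed peak in a fixed early window and normalize to peak transient current. The hump peaks near 2 ms, so start once control tails clear (about 4 ms, earlier if possible) and stop before the slow, sustained current develops. That current needs no FHF and is probably window current, so neither count it nor subtract it. Require a delayed rise in the full trace so that tails aren't counted. Tune the script on your three batches, including controls without FHF, then freeze it.
- Agree on exclusions beforehand, such as seals below 1 GΩ or series resistance above 5 MΩ or drifting over 20%. Fix the time after break-in, and review one summary plot per cell.
- Make or buy a stable Nav1.9 line, so that you only transfect FHF with a fluorescent marker. Making one takes about two months. Keep the night at 28 °C, and validate with wild-type FHF before starting the mutants.
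- Code the plasmids, and include wild-type and empty vector in every batch. Split each mutant's cells between you, so that operator differences can't look like phenotypes.

At ten cells each, the mutants alone represent fifty rig days at your present yield, so screen five or six cells each and confirm the interesting ones in fresh batches. If the rotation is too short to wait for a line, stay with transients throughout. Either way, have the student match your wild-type numbers first.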